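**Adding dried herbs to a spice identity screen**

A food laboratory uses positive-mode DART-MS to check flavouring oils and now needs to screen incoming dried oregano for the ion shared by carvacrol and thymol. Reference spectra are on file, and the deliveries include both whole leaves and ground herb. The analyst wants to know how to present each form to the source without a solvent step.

**Likely trouble:** The usual choice is to treat the ground herb cautiously and hold whole leaves in forceps, but dry leaves also scorch and crumble in hot gas. Either form can foul the inlet and contribute peaks to later samples.

**Remedy:** Contain both in porous paper, which passes vapour and holds back debris. Using gloves, fold 7 cm qualitative filter paper into quarters and open one pocket. Tip the sample into the apex and clamp the mouth, using no adhesive. Mount the apex on the gas axis against a height stop, with the holder out of the flow and the source 3 cm from the inlet.

**Starting settings:** Use 3 L/min helium for 30 seconds. For 10 mg of leaf, try 350 °C and a 50 V grid. For 20 mg of powder, try 200 °C and 350 V.

**Verification:** These are not proven optima, so tune height and temperature until triplicates all exceed a signal-to-noise ratio of 3. Measure empty paper at each setting and after intense samples. Expect minor ions to weaken most.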